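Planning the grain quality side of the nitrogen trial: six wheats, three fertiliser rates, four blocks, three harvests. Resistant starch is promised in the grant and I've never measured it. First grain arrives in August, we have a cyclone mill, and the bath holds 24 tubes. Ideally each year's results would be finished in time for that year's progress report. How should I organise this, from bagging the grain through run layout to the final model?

Run one field block per bath load, and assay each block twice on different days. Assuming one harvest a year, that's 72 plots and eight runs annually. Allow six weeks including milling and repeats, so August grain could be reported by late October.

Use the 16-hour resistant starch kit (AOAC 2002.02), allowing about 300 assays a year. Reserve one lot of pancreatic amylase for all three harvests if its expiry allows, and record the lot for every run. Changing lots can shift wheat wholemeal results, even twofold, while kit controls stay steady, which would look like a year effect. Do three practice runs by July. Ordinary raw wheat often contains under 1%, so nitrogen effects may be small, and you'll want to know your precision. If the grant means resistant starch as eaten, add a standard cooking step now.

At harvest, bag about 500 g of well-mixed, cleaned grain per plot, labelled inside and out, and never pool blocks. Dry below 40 °C to about 12% moisture. Mill 50 g through a 0.5 mm screen, in random order within blocks, cleaning between samples. Measure moisture, freeze sealed aliquots at −20 °C and keep the spare grain. Record protein and grain weight too, plus falling number after a wet harvest, since sprouting alters starch digestion.

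Each load holds the block's 18 plots in fresh random order, a blank, a kit control and duplicates of your own normal and high-amylose reference wholemeals. Freeze enough of those references for all three years, because they reveal drift that a maize control can miss. Use 100 mg portions, fresh enzyme and exactly 16 hours of shaking at 37 °C, and take care decanting the tiny pellets. Set rerun limits from your practice data. Measure the digestible fraction too, so you can report against both dry matter and total starch, which tends to fall as protein rises.

If you must change lots, first test all six wheats with both over several runs. Use a common correction only if their new-to-old ratios agree. Otherwise, treat annual figures as provisional and reassay all harvests with one lot for the final model.

Analyse plot means with variety, nitrogen, year and their interactions fixed, and block within year random. Add a main-plot term for a split-plot design, and a plot term if plots are reused. Report means with confidence intervals annually, and reassay six archived flours each season to help distinguish year effects from assay drift. Confirm any headline fold difference with a second lot, since flours can shift unequally.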